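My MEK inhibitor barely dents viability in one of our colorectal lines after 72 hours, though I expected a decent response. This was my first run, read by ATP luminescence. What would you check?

My best bet is that the drug is working but the line arrests or adapts without dying. MEK inhibitors are often cytostatic, and colorectal cells commonly restore ERK signalling through EGFR and other receptors. Since this is a first run, though, the assay window and dosing also need checking.

The most useful experiment is a blot for phospho-ERK and total ERK at 2, 24 and 72 hours, using vehicle and a solid dose, such as 30 to 100 nM trametinib or 1 µM selumetinib. Include a sensitive line such as COLO 205 or HT-29. Don't judge by phospho-MEK, which can rise when feedback is relieved.

If phospho-ERK doesn't fall at 2 hours in either line, suspect the compound or dilutions. Make a fresh DMSO stock and check for precipitation. If it falls and then returns, you have rebound. Refresh the drug daily to exclude loss from the medium, then try adding an EGFR inhibitor.

If it stays down, look at growth in the assay. Vehicle wells that reach confluence, or barely divide, will hide an arrest, and arrested cells can enlarge and hold more ATP each. Seed about 1,000 to 3,000 cells per well in a 96-well plate, aiming for at least two doublings and under 80% confluence at the end. Dose the next day with nine threefold dilutions, from 1 µM for trametinib or 10 µM for selumetinib, at a constant 0.1% DMSO. Count nuclei alongside ATP, and read a spare plate on the day of dosing so you can distinguish slowing, arrest and killing.

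Should the cells keep dividing with ERK suppressed while the control line responds, the resistance is probably real. Check the genotype and published sensitivity in DepMap, because a KRAS mutation alone predicts response poorly, and PIK3CA mutation or PTEN loss can blunt it. A 10 to 14 day colony assay will reveal any slower effect before you write the line off.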